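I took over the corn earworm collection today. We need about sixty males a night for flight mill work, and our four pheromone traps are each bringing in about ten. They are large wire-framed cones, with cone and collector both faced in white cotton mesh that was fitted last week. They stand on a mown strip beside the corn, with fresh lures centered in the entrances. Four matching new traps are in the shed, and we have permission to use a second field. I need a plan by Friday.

My first thought is to put out more traps. Before hauling them over, I should ask whether the present ones are missing moths for an easily fixed reason.

That would be a concern with bare gray wire, green surfaces, grimy cloth or leaves hiding the trap. Males seem to home in on brightness against vegetation as well as pheromone, so a dull cone is worth wrapping in white cheesecloth. Ours, however, are already white on both parts, the fabric is a week old, and they stand in the open. There is no lack of contrast to correct, and I have no reason to add another layer.

Ordinary scaling will do. Sixty males at ten per trap calls for six traps, and using all eight gives me some room for slow nights. I will space the four spares well apart at the second field, bait them with the same lures, and empty everything each morning. After a week, I will check the live counts to see whether that field is supplying its share.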